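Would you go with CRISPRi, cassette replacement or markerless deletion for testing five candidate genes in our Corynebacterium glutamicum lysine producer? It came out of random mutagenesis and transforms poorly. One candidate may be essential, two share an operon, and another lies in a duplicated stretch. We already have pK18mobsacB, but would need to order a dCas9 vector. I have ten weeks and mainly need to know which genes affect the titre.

I'd use CRISPRi. A replicating plasmid needs far fewer successful uptake events than pK18mobsacB integration, partial knockdown suits the possibly essential gene, and one guide represses both duplicated copies.

Order an inducible, single-plasmid C. glutamicum system today, with two or three guides per gene targeting the non-template strand near the start. Compare titre and growth in triplicate against a non-targeting control, checking knockdown by RT-qPCR before trusting negatives.

CRISPRi and cassettes both risk polarity, so start in-frame deletions of the two operon genes with pK18mobsacB while you wait. Extend that to the other tractable candidate if the vector is delayed.

To improve transformation, use plasmid from a dam/dcm-negative E. coli strain and heat shock at 46 °C for six minutes immediately after pulsing.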